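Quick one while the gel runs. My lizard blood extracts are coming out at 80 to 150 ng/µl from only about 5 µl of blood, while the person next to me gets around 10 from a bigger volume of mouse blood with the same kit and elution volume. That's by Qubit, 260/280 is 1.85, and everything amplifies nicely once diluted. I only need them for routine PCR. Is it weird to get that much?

No, that's normal. Lizard red cells have nuclei, whereas mature mouse red cells don't, so your neighbour's DNA comes almost entirely from the much scarcer white cells. A tenfold or greater difference is just what you'd expect. Qubit is selective for double-stranded DNA, and your 260/280 is fine.

Needing to dilute is also unsurprising, since too much template or a little carried-over haem can inhibit PCR. Make working stocks at about 10 to 20 ng/µl, use 1 to 2 µl per 25 µl reaction, and freeze the rest. If you're screening for blood parasites, aim nearer 50 ng per reaction, provided it still amplifies well, because nearly all of that DNA is host.

Stick with about 5 µl of blood, as much more can clog the column.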